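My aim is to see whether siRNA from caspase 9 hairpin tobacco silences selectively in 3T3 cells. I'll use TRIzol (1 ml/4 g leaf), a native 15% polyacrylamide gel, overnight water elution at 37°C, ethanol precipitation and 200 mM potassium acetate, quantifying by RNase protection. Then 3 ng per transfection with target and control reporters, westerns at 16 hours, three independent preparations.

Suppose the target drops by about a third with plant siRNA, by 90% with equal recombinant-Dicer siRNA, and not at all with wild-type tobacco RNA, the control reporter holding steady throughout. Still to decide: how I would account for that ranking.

The steady control reporter and inactive wild-type RNA argue against toxicity or general translational shutdown. What needs explaining is the lower potency per measured nanogram.

Chemical damage could leave RNA hybridisable but inactive, although it would have to affect most molecules to explain this gap. TRIzol, ethanol, acetate and a night at 37°C in clean water are mild treatments, making that unlikely. Strand separation during low-salt elution is more credible, because RNase protection also counts single strands. However, buffer carried in the gel slice helps preserve duplexes, and potassium acetate favours reannealing.

The pools also differ in composition. Recombinant Dicer yields duplexes of about 21–23 nucleotides, suited to mammalian Argonaute loading. Tobacco processes hairpins into 21-, 22- and 24-nucleotide species, of which the longest are probably less effective. Strands already loaded into plant Argonautes have lost their partners and, if recovered, also contribute little. Plant 3′-terminal methylation is generally tolerated and is a weaker explanation.

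The ranking therefore most likely reflects real, selective silencing by plant siRNA, with fewer loadable duplexes in each 3 ng than the Dicer product supplies. Co-purified endogenous small RNAs may further compete for delivery and loading, while wild-type RNA lacks targeting sequences altogether. Native and denaturing northern blots would show how much of the plant pool is duplex of suitable length.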